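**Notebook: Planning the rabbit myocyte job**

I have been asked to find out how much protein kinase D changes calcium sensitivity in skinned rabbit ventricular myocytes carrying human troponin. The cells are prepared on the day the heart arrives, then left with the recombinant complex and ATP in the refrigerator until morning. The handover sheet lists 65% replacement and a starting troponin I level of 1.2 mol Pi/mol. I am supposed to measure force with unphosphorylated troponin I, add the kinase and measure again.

What will my first measurement actually represent? Replacement alone would leave 0.35 × 1.2 = 0.42 mol Pi/mol. But fresh cells probably retain kinases, and I am giving them ATP and new substrate all night. Despite the cold, I could end up nearer one phosphate per molecule. Since a single phosphate can lower calcium sensitivity, a real kinase effect might look negligible.

Inhibitors would not clear the native phosphate, and anything I remove before exchange could be back by morning. I therefore need lambda phosphatase as the last treatment before the baseline.

I will finish the exchange, attach a cell and wash away ATP with three changes of rigor buffer, made of 25 mM imidazole, 153 mM potassium propionate, 1.5 mM MgCl₂, 10 mM EGTA and 1 mM DTT. Next come three changes of that buffer with 1 mM MnCl₂ and no EGTA, since EGTA would bind the enzyme's manganese. In this second buffer, the cell gets 3,000 units/mL phosphatase for an hour at room temperature. I will then wash three times in relaxing solution, ten minutes each, set sarcomere length and measure straight away.

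The supporting evidence is thin and comes from rat muscle, and the responsible kinase is unknown, so I need my own blots. I will run fresh, exchanged and treated aliquots on Phos-tag Westerns, plus a time-matched control without protein kinase D. Rabbit and human standards will reveal any overlapping bands. From the intensities of bands with zero, one and two phosphates, I will calculate (1P + 2 × 2P)/(0P + 1P + 2P). With replacement confirmed independently, anything clearly above 0.42 after exchange suggests overnight phosphorylation. After treatment, I want less than 0.1.

Each cell will serve as its own reference, because treatment itself will probably raise calcium sensitivity. It also dephosphorylates myosin-binding protein C, troponin T and the regulatory light chain, so I cannot attribute the whole response to troponin I.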